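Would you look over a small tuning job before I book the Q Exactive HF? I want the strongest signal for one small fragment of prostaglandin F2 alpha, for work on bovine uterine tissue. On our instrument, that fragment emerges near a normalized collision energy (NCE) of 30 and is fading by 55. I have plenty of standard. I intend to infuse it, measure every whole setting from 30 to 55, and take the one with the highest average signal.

Each point in such a series comes from colliding the precursor with gas and recording the resulting ions. For lipid mediators on a Q Exactive HF, settings under about NCE 18 often yield practically identical ion proportions, so packing measurements there adds little. Your range lies well above that, where your fragment visibly responds to energy, and you will measure every candidate directly. Go ahead as planned. Keep the spray steady, average the scans at each setting from 30 to 55, and adopt the energy with the strongest signal.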